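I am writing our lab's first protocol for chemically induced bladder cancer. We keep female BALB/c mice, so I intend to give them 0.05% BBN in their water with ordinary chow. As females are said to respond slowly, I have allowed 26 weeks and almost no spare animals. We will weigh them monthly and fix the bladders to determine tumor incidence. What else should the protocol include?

It needs a different target organ or a different mouse. BALB/c females treated this way mostly develop invasive urothelial carcinoma of the renal pelvis or ureter. Roughly 85–90% of evaluable animals have upper tract cancer by 17–20 weeks, while at most about a fifth have bladder cancer. Deaths before week 20 are common, and bladder slides alone would make them look like nonspecific toxicity.

1. Match strain and sex to your question. For bladder cancer, order C57BL/6 males. For upper tract cancer, keep your females and continue as follows.

2. List upper tract carcinoma as the likeliest cause of weight loss and death, pending necropsy. Obstruction and renal failure are possible mechanisms but remain unproven.

3. Track weight, drinking, hunching and blood in the urine from the first month, since invasion can begin by about two months. Finish near week 17, and budget for losing up to about a third early.

4. Take the bladder, both kidneys and the full length of both ureters from every animal, including those found dead. Section the pelves and ureters regardless of appearance. Tumors are often one-sided, but the other side also carries DNA damage, so normal controls must be untreated mice.

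5. Specify one chow and record it. A purified diet can suppress upper tract cancer while bladder cancer still develops.

6. Report the sites separately. Upper tract incidence is (left-positive + right-positive − bilateral) divided by mice examined. Then add unexamined deaths to the denominator, counting them first as negative and then as positive, to obtain bounds.

7. Verify that declining mice had invasive upper tract tumors and drank normally. If either check fails, look for another cause.

These expectations rest on limited evidence, and the cause of early deaths is largely inferred. Run a pilot with your supplier and chow, and do not carry the rates over to other doses or durations.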